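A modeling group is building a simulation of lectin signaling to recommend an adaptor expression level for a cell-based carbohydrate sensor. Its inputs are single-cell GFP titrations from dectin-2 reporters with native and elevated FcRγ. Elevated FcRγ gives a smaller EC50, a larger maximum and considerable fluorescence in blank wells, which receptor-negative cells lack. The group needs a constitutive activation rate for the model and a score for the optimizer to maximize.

Most people would fit the constitutive rate to the blanks and optimize for low EC50. Following how GFP accumulates shows why both choices can mislead.

Write dG/dt = k + r − δG, where k is constitutive production, r is binding-driven production and δ is clearance. Blanks settle at G = (k + r)/δ. Their r is probably positive, because sensitized dectin-2 can respond to the culture's own glycans. Setting k = δG wrongly assigns that recognition to k.

Competition lowers r, but G adjusts only as exp(−δt). Therefore, culture cells for about 48 hours in 25 mM mannose, with 25 mM galactose and plain medium as controls, then measure after 16 hours of mock stimulation. Evidence across lines is scarce, so require a mannose-specific decrease that spares an unrelated pathway. If it appears, model an endogenous ligand and treat residual δG as an upper bound on k.

Amplifying this ligand's effect can add variability, making brighter, more sensitive cells less informative. Score each adaptor level by channel capacity instead: maximize H(dose) + H(G) − H(dose, G) over dose probabilities, with G binned and H = −Σp log₂p. Extrapolate to infinite sample size before comparing levels.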